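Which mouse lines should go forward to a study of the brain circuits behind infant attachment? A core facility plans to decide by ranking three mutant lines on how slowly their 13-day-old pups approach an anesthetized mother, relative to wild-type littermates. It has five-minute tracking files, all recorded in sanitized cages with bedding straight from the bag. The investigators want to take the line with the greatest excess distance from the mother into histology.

Start with how a track produces a mean distance. A pup that stays at its starting distance D for a fraction f of the trial, then averages distance d, scores fD + (1 − f)d.

Attraction to the mother shows up in d. As f nears one, however, the score nears D regardless of attraction. On completely clean bedding, most pups this age may freeze, with the mother's odor insufficient to get them moving. The ranking could thus select the most fearful line for histology. Arithmetic cannot recover d from a pup that never moved, so f must be reduced in new recordings.

Strange surroundings are the likely trigger, which suggests adding home odor. Use 30 cc of soiled bedding from the pup's own cage with 100 cc of clean corncob per standard cage. A concentrated patch would compete with the mother, so distribute it evenly. Clean the cage and renew the mixture for every pup.

Evidence for this exact recipe is limited, so confirm that most wild-type pups reach the dam. Then rank the lines, accounting for litter and scoring immobility separately.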